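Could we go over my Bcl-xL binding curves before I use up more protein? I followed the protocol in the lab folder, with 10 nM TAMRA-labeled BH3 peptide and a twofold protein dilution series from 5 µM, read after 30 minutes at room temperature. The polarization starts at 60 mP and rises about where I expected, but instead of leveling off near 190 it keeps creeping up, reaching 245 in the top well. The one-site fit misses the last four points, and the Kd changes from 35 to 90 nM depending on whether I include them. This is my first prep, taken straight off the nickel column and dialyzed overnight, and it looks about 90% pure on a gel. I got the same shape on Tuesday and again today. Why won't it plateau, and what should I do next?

My best bet is aggregated protein in the prep. Nickel eluates often contain soluble aggregates that a denaturing gel won't reveal, and at micromolar concentrations these can bind the peptide or scatter light, pushing polarization past the true plateau. The first transition is probably real, and 35 nM is likely the better estimate, though I wouldn't report it yet.

The next possibility is weak, nonspecific binding of the TAMRA peptide to Bcl-xL or a contaminant. Less likely, if your dialysis buffer contains glycerol, is a viscosity gradient down the series, which you fix by matching the buffer in every well.

You can separate these with little protein. Spin an aliquot at top speed in a cold microfuge for 15 minutes, and compare spun and unspun at 5 µM, 1.25 µM and 300 nM, with 0.01% Tween-20 in the buffer if it isn't there already. Read the wells containing protein alone before adding peptide. Appreciable signal there means scatter or fluorescent contamination, so subtract it from the parallel and perpendicular intensities before calculating mP. Improvement after spinning points to aggregates, although small ones will stay in solution.

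Then add about 20 µM ABT-737 or unlabeled BH3 peptide to the same wells, keeping DMSO matched. Binding in the groove should fall back toward 60 mP, and whatever remains elevated is nonspecific or optical. If that residual survives spinning and blank subtraction, try 150 to 300 mM NaCl and 0.1 mg/mL bovine gamma globulin.

The lasting fix for aggregates is size exclusion on a Superdex 75 or similar, keeping the monomer peak and remeasuring its concentration. If you can't do that, titrate spun protein from 1 µM down and include a linear nonspecific term, ideally constrained by a parallel series with competitor. Use the quadratic binding equation, since 10 nM peptide isn't negligible against this Kd, and reread at 60 minutes to confirm equilibrium. For later competition assays, 50 to 100 nM protein should keep you below the creep.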